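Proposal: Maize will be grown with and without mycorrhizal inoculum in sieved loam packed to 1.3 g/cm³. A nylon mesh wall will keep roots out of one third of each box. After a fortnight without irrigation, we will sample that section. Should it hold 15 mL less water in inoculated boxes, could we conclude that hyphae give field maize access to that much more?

Review: Not from this design. The subtraction assumes that a partition installed for the experimenter's convenience leaves the control behaving naturally. If the partition hinders transport and the treatment relieves the hindrance, repair of the apparatus is counted as a biological gain.

Here the wall can become a partial air gap as the loam dries, probably through shrinkage, despite careful packing. Uninoculated sections retain water that continuous soil would have released, and hyphae appear to reconnect them. Your 15 mL could therefore overstate the field benefit, and might consist entirely of restored flow.

Please add fungus-free evaporation cores at 1.3 g/cm³, 5 cm tall, with and without mesh at mid-height. Saturate them, then follow weight loss and the potentials 1.25 cm either side of that plane. A larger potential difference with mesh at similar flux indicates a barrier. Sample both sides of the wall at harvest, and use the root-side moisture to predict the excluded section under each baseline. Check that controls fit the mesh baseline, and claim additional depletion only where inoculated sections are drier than the mesh-free one.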